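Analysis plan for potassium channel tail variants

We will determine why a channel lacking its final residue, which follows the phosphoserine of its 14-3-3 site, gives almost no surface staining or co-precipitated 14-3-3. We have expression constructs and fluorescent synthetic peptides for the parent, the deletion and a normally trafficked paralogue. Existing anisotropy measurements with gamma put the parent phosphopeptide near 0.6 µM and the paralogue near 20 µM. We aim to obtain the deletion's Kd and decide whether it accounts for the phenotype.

Cellular binding readouts reflect both how much tail is phosphorylated and how tightly that form binds. For excess 14-3-3 at concentration P, occupancy is about f × P/(Kd + P), where f is the phosphorylated share. Our deletion may damage both terms, so treating it as a nonbinder could overstate its Kd by an order of magnitude or more.

1. We will base our expectation on the parent. A roughly 3- to 25-fold increase predicts about 2 to 15 µM, still tighter than the paralogue. The factor is not established across motifs and will serve only to guide the design.

2. We will titrate 10 nM phosphopeptide with 1 nM to 100 µM protein, with unphosphorylated peptide in parallel. Gamma will come first, since a weak isoform such as sigma could miss binding. We will fit signal = baseline + amplitude × P/(Kd + P) and then sample densely near Kd. All affinity comparisons will use this assay.

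3. We will treat phosphorylation as a separate main outcome. Kinase reactions will be kept short so that rate differences remain visible. Cellular f will be the phosphorylated share of total channel signal on phosphate-affinity gels, with bands assigned using phosphatase-treated and serine-to-alanine controls.

4. We will test any adjacent phosphosite with singly and doubly phosphorylated synthetic peptides. A phosphate immediately upstream can push Kd into the hundreds of micromolar, so we will not derive affinities from kinase-treated material.

5. We will combine f and Kd to estimate occupancy over plausible values of P, treating co-precipitation only as a coarse threshold.

6. We will use the paralogue to judge the explanation. If the deletion binds at least as tightly, we will reject affinity as the sole cause. We will then examine reduced phosphorylation and other partners, including the COPI retrieval coat, whose binding the phosphate itself can block.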